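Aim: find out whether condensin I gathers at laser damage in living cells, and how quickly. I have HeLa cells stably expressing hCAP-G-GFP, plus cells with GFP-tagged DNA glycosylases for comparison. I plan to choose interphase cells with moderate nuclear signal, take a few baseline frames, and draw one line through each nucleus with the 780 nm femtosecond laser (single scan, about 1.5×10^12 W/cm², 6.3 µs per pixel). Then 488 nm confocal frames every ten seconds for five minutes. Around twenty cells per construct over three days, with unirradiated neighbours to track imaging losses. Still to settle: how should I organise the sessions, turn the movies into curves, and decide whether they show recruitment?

A bright line could in principle reflect GFP itself collecting at damage. However, GFP has no appreciable affinity for DNA lesions and exchanges rapidly, so it is unlikely to produce sustained enrichment. Local bleaching is more likely, giving a brief dark stripe that refills. A few GFP-only cells can document this, but the tag is no reason to change the design.

Interphase condensin I is largely cytoplasmic, so cytoplasmic fluorescence could dilute a modest nuclear response. Choosing cells with measurable nuclear signal, focusing at mid-nucleus and excluding the nuclear edge should keep this small.

Each session should interleave constructs, with laser power checked at the objective, fixed imaging settings and cells at 37 °C. Glycosylase cells at the start and end confirm that damage is being delivered. About seven cells per construct daily meets the target.

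For analysis, register the frames and define a fixed-width stripe from the laser coordinates. Subtract background, divide stripe intensity by that of undamaged nucleoplasm in the same cell, and normalise to the baseline ratio. This cancels uniform imaging losses, which the neighbours check independently. Sham stripes in those neighbours establish the noise.

Recruitment is supported when the ratio rises above both baseline and the sham range over consecutive frames and on all three days, since recovery only to baseline is refilling. Report peak enrichment, the fraction of responding cells and time to half-maximum, with daily means. A rise completed by the first frame is faster than about ten seconds, while one still climbing at five minutes needs longer imaging.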